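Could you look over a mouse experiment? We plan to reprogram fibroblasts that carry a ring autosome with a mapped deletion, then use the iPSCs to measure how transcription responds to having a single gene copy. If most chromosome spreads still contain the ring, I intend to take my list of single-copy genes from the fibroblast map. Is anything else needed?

Your map comes from cells sampled before reprogramming, and your spreads give a coarse view of dividing cells. Neither measures dosage in the culture supplying your RNA. Human iPSCs can gain or lose segments along a ring chromosome while nearly every metaphase retains the ring. In mouse cells, treat that as a risk to check.

Take DNA from each line's RNA harvest, run a mouse copy-number array, and compare it with the fibroblast map and 25–50 banded spreads. Keep your list where they agree. Otherwise, start by rebuilding it from that line's array.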